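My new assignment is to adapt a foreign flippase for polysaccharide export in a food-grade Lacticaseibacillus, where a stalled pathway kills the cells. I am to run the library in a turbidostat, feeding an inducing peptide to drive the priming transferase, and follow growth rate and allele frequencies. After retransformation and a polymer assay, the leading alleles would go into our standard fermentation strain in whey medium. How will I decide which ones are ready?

The peptide feed is what matters, because it sets pathway entry, while our fermentation strain uses native control. Most pneumococcal Cps23BJ variants fail across that change even after retransformation confirms them, so winning my turbidostat isn't enough.

I'll put each allele at the fermentation strain's flippase locus, covered by an induced native copy, and spot dilutions on whey agar with and without inducer, alongside native and unmutated foreign controls. An allele is ready if it grows uninduced, then still grows and makes polymer once I delete the covering copy.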